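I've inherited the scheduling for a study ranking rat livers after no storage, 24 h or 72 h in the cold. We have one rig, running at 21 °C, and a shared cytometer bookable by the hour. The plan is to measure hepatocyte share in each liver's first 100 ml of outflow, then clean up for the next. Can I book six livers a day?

That pace depends on stopping each collection almost as soon as it starts. Cutting observation short is safe only if the groups reveal themselves equally promptly. Where the most damaged tissue is slowest to yield anything countable, a short window flatters it.

Our 72 h livers fit that description, possibly because their hepatocytes lyse in storage, possibly because they detach only under prolonged flow. Their initial share can be nearly an order of magnitude below the 24 h group's. I'd be efficiently scheduling a backwards ranking, and discarding each liver before it could correct me.

The timetable has to allow for those late hepatocytes, with injury graded from the whole recirculated pool. Each liver needs its first 100 ml diverted, then a full three hours with about 400 ml circulating. I'll collect the mixed pool before flushing, and leave no more than an hour for spinning at 200 g and staining. With setup and cleaning, that means two livers a day at most. I'll book the cytometer for about four hours after each start, and stagger retrievals to keep storage times exact.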